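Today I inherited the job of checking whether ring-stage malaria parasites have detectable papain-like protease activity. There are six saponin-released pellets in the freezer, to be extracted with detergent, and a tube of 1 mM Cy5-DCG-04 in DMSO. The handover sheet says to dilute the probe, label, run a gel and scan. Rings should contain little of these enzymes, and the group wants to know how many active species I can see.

I need to think about what is in that tube. It is the ethyl ester, suited to crossing membranes and being unmasked by cellular esterases. My extracts have no membrane barrier and may unmask it poorly. If I just dilute it, most of my bands could be irrelevant proteins, with the real ones lost among them.

So my first job is making the acid. I'll put 1 µl of stock into 8 µl of water, add 1 µl of 100 mM NaOH and leave it in a drawer for an hour. That is 10 mM base and 10% DMSO. I'll set a timer, as overdoing it could spoil the dye or epoxide.

Then I'll label at 1 µM for an hour in the dark, in pH 5.5 acetate with 2 mM DTT. A parallel sample gets 10 µM ALLN 30 minutes beforehand, and I'll report only what it blocks.

I have no figure for how much this helps, so the first pellet goes to four equally loaded lanes: ester and acid, each with and without ALLN.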